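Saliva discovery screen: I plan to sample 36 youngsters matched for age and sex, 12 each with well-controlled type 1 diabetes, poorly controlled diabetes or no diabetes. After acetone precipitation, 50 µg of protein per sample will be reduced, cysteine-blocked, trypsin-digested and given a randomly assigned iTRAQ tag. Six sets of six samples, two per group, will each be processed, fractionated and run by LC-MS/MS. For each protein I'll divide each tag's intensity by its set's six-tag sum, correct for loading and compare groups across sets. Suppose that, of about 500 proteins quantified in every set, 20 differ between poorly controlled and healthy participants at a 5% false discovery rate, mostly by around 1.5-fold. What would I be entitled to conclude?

If this list proved misleading despite clean technical checks, I would first suspect the comparison across sets, since there is no common reference channel. However, every set contains two people from each group, so each denominator has the same expected composition. Dividing by it removes the shared run effect and preserves within-set ratios. It does make the six values dependent, which can modestly flatter a naive test, so analyse log values with set as a block.

Co-isolated peptides are another invisible problem, because they contribute to the reporter intensities. They generally compress differences towards one, though, and with randomised tags are unlikely to manufacture twenty consistent hits. Your 1.5-fold changes may well be underestimates.

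The remaining blind spot comes before digestion. Poor control can bring lower salivary flow and inflamed gums, and loading equal protein cannot reveal either. A little extra plasma leakage could move some proteins 1.5-fold, so check whether albumin, haemoglobin and neutrophil proteins shift together. That would change the explanation for those hits, although they would still be real differences in the saliva.

You would be entitled to conclude that about twenty proteins differ in relative abundance between poorly controlled and healthy participants, with roughly one false discovery expected. They are sound candidates for targeted validation in a new cohort, with flow and gum health recorded. Attributing them to glycaemic control rather than diabetes itself requires the comparison with your well-controlled group, and the screen alone establishes neither cause nor diagnostic value.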